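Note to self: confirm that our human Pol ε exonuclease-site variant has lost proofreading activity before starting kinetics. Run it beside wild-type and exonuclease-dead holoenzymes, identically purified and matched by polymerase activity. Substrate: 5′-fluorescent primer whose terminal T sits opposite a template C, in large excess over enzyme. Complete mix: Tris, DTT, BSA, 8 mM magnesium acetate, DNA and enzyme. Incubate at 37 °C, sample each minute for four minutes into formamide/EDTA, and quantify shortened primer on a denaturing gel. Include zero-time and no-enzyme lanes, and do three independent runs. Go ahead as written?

The mix contains magnesium, which the exonuclease needs, and no dNTPs, so the polymerase can neither extend the mismatch nor replace excised nucleotides. Resynthesis therefore cannot hide cleavage. The terminal T opposite C favors fraying and transfer to the exonuclease site, and the 5′ label stays on the primer as it is shortened from the other end, leaving the products visible.

A contaminating nuclease could make an inactive variant look active, but the identically purified exonuclease-dead enzyme reports the background from that purification. Damaged primer or nuclease in the reagents would show in the zero-time and no-enzyme lanes. Conversely, a largely misfolded preparation could mimic a specific proofreading defect, but matching by polymerase activity ensures comparable amounts of functional enzyme.

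With DNA in large excess, the signal reflects repeated turnovers, so binding or release could limit the rate and conceal a modest slowing of excision. That limits what a result resembling wild type would mean, but the present question is whether activity has been substantially lost, and the later kinetics will resolve finer differences. Nor could too little turnover in four minutes be mistaken for a defect, since the wild type would also fail to give product. If wild type shortens the primer while the variant tracks the dead control across three runs, the variant lacks detectable proofreading exonuclease activity under these conditions.

Go ahead as written.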